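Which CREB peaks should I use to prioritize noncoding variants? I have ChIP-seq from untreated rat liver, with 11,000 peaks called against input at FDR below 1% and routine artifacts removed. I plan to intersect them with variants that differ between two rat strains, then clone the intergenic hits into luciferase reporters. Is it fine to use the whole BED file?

Filter it by accessibility first. Get DNase-sensitive regions from rat liver, or a close match such as primary hepatocytes. Keep each peak only when its highest-signal 250 bp directly overlaps one, and then intersect with your variants.

CREB occupies open chromatin, but a quarter or more of calls can lie outside it even at your FDR, which does not measure how many will validate. Those calls usually fail ChIP-qPCR and are mostly distal, exactly where you are choosing reporters. You will sacrifice some real sites but should waste fewer constructs.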